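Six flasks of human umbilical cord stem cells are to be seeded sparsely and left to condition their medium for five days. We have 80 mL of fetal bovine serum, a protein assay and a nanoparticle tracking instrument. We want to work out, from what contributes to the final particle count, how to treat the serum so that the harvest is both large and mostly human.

Ignoring uptake and losses, the count is C = B + qNt. Here B is medium background, q is release per cell per day, N is average cell number, and t is days.

Serum treatment must lower B without lowering N. Ultrafiltration at 100 kDa lowers B but also removes most protein, growth factors among it, so N can fall short even with 10% serum. Viability measures only the living fraction and can miss this. Precipitation with polyethylene glycol (PEG) lowers B about equally while retaining some four times the protein, which helps protect N.

Adding volume x of sterile 50% w/v PEG 6000 to serum volume V gives concentration c = 50x/(V + x). Hence x = Vc/(50 − c), and reaching 10% in our serum takes 20 mL. Incubate overnight at 4°C, pellet at 1,500 × g for 30 minutes, and add the sterile-filtered supernatant to medium at 5%.

Measure B in identically handled cell-free medium. Then C − B estimates yield and C/B indicates purity. Since preserved growth is not established across cell types, track N for five days against 4% untreated serum, the matching amount. Whether residual PEG changes q remains untested.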